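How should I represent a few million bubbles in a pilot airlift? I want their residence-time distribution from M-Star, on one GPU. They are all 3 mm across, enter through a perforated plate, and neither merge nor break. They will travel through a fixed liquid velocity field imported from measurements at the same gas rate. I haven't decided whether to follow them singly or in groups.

Best answer: Letting one particle stand for many raises the question of whether their effect on the surroundings survives. If the solver scales that feedback down, a flow driven by those particles weakens. In two-way coupled airlifts, M-Star's square-root default costs about half the circulation at 50 bubbles per parcel, behind an almost unchanged kLa. Hence the advice to use a third-law coupling exponent of 1 where it is stable.

That error needs a liquid that responds to the computed bubbles. Yours is prescribed, and already includes the real bubbles' push, so no parcel setting can slow it.

Use ordinary parcels, say 50 bubbles each, and leave the exponent alone. Keep the true diameter and gas rate, spread the injection across the plate, and record each parcel's entry and exit times. Run long enough for those recirculating through the downcomer to escape, since they form the distribution's tail.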